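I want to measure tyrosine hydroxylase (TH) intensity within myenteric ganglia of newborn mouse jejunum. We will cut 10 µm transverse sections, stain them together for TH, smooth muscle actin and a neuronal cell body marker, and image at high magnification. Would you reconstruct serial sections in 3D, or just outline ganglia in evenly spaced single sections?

Dissection and rinsing can strip a weakly bonded layer, which misleads when nobody sees that it has gone. Fresh coatings on filtration membranes can lift merely on soaking, probably through poor contact with their backing. In cleared whole gut, muscle and myenteric plexus can disappear unnoticed, so one checks a 3D surface for both plexuses and removes bright incoming bundles before averaging the wall.

Your counterstained cross-sections already display the layers directly. Each ganglion is identified by its neurons, between the two muscle coats, so bare submucosa cannot be measured in its place. Bundles lying against the gut also fall outside your outlines.

Single sections will do. Draw around the ganglia using the neuronal marker, and record mean TH within them.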